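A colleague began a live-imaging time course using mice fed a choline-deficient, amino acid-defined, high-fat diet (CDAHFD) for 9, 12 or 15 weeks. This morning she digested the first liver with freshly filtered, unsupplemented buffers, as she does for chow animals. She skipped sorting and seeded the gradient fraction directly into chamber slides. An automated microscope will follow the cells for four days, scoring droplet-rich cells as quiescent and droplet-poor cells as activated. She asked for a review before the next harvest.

Cells from a CDAHFD liver can arrive with bacteria already among them, most likely from the gut. Dropping the sorter does nothing about this, and her clean record with chow animals offers no protection.

She should inspect today's slides daily and discard any with growth. At the next harvest, every buffer from the enzyme solution onward needs penicillin (200 U/mL), streptomycin (200 µg/mL) and gentamicin (70 µg/mL). Antibiotics should stay in the imaging medium, as some bacteria may persist. A chow chamber and a buffer-only chamber will help locate any contamination: if both stay clean, the diseased tissue is the likely source. All groups need identical dosing because longer-term effects on the cells are untested.

Her scoring rule also needs changing. Roughly a third of this fraction may be delicate, hypertrophied cells full of droplets, which she would wrongly count as quiescent. Quiescent cells emit only blue under 405 nm light, whereas these also emit green under 488 nm. She should score them as a separate class, thresholded against chow. They are probably stellate cells, but endpoint desmin, CD45 and F4/80 staining, without green labels, must address the macrophage alternative.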